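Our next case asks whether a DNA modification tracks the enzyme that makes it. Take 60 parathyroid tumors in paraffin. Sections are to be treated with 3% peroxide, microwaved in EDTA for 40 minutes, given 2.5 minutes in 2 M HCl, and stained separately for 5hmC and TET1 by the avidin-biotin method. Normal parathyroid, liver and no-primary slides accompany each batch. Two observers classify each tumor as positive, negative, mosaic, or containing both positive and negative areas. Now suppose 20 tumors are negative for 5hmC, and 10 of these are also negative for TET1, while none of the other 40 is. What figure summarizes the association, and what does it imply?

Your table has 10 tumors negative for both markers, 10 negative for 5hmC alone, none negative for TET1 alone, and 40 negative for neither. Before interpreting it, I'd ask whether the double negatives could simply be poorly preserved blocks. The normal parathyroid and liver control each staining run, but they don't share each tumor's fixation or storage history, so that error wouldn't cancel.

To explain the association, though, damage would have to erase both signals across most of those ten tumors. A modified DNA base is generally more durable than a protein epitope, and your retrieval is vigorous. Widespread deterioration should therefore also produce tumors that lose TET1 while keeping 5hmC, and you have none. That makes it an unlikely main explanation. Stained stromal or endothelial nuclei in the negative sections would confirm this without further experiments.

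Endogenous biotin is another consideration, because heating in EDTA can expose it, particularly in mitochondria-rich oxyphil cells, and peroxide doesn't block it. It could make a negative tumor look positive in both stains. However, that signal is cytoplasmic, whereas the staining of interest is nuclear, and your no-primary slides should reveal it. It is unlikely to have shaped this table.

I'd summarize the association with the phi coefficient, which is 400 divided by the square root of (20 × 40 × 10 × 50), or about 0.63. TET1 is negative in 50% of 5hmC-negative tumors versus 0% of the rest, with Fisher's exact p about 0.0000025. The empty cell makes the sample odds ratio infinite, so that figure is less useful. This is a fairly strong but asymmetric association: every TET1-negative tumor lacks 5hmC, yet half the 5hmC-negative tumors retain some TET1. It is consistent with TET1 loss contributing to 5hmC loss, without proving causation, and suggests other routes too, such as reduced enzyme activity or changes in TET2 or TET3.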